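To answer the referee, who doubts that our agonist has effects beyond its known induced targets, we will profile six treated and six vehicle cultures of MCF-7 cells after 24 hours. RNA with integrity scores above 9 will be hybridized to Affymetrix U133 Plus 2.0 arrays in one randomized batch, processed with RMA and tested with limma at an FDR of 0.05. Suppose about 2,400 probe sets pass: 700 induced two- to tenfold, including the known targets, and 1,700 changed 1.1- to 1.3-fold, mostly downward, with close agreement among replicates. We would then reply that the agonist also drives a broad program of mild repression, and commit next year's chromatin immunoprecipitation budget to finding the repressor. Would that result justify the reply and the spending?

Degraded RNA and batch effects are poor explanations, given your integrity scores and single randomized batch. Chance is also unlikely, since an FDR of 0.05 implies roughly 120 false calls among 2,400, far short of 1,700. But close replication only shows that a shift is systematic, and processing can produce systematic shifts too.

RMA forces every array to have the same intensity distribution. When few transcripts change, or changes balance, that removes technical variation. As strong changes accumulate in one direction, it starts to create compensating ones, because induced probes climb the ranking and the unchanged probes they overtake are assigned lower values. Your 700 are only about 1.3% of the array's roughly 54,700 probe sets, which at first sounds harmless. However, much of the array sits near background, and ranks are sparse at the bright end, where a small displacement costs appreciable intensity. Inductions of two- to tenfold could plausibly push unchanged transcripts there down by something like 10%.

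Would your test pick that up? With noisy cultures it would disappear, but six tight replicates per group let limma detect a small bias as readily as a small biological effect. Strong induction accompanied by many slight, consistent, mostly downward changes is just what this artifact would look like. Loading equal RNA amounts can push the same way if induced transcripts take a larger share of the total.

Real repression remains possible, especially toward 1.3-fold. Yet after 24 hours it could reflect altered growth or competition for coactivators, leaving no dedicated repressor to immunoprecipitate.

I am confident that this result alone would justify neither the claim nor the spending, although I cannot tell how much of the decrease is artifact. Answer the referee with the strongly induced genes that are not already known targets, and hold the budget. Renormalize the existing files on a rank-invariant set that excludes the induced probes, and if the decreases persist, test a dozen by RT-qPCR in fresh, well-replicated cultures with spike-ins added per cell before claiming repression.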